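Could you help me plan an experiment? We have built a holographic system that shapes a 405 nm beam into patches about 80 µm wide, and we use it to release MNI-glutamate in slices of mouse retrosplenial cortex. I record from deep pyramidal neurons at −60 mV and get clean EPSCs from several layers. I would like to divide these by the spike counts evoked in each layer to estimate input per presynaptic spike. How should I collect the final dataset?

One-photon uncaging over a patch that wide drives parvalbumin (PV) interneurons too, however the beam is shaped. Their early spikes apparently keep some excitatory cells silent, so those cells' connections go unsampled, to a degree that depends on layer. GABA-A antagonists would expose them at the price of epileptiform activity.

Use PV-Cre mice given Cre-dependent eNpHR3.0 virus 2–4 weeks earlier, and confirm labeling under every patch. Illuminate the entire field at 593 nm from 7 ms ahead of each hologram flash to 60 ms past it. Set the brightness by finding what abolishes evoked PV spikes in cell-attached mode.

Collect maps both ways in each neuron. Total the EPSC amplitudes with onsets between 3 and 25 ms, then take away spontaneous rate × mean amplitude × 22 ms.

Count presynaptic spikes under matching illumination. Dividing silenced input by control spike counts would inflate your estimate. Use the silenced maps, remembering that they still miss some input. The mechanism is inferred from limited data, so report your own silenced-to-control ratio for each layer.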